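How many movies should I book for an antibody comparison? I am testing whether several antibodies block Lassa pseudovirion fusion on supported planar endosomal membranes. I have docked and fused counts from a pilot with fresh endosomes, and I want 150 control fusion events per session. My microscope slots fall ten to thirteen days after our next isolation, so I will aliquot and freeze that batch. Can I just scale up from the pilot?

Scaling from a pilot is standard, but it assumes your frozen aliquots will still work. After −80 °C storage, endosomes can produce uneven membranes with normal docking and essentially no fusion. Extra movies cannot fix that, and every antibody would seem to block.

Put the batch at 4 °C instead. Your slots fall within its two-week working life, over which fusion declines by roughly 25%. Budget for 150 / (0.75 × pilot fused fraction) docked particles. That allowance is thinly supported, so check membrane smoothness and antibody-free fusion each session, then adjust your counts.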